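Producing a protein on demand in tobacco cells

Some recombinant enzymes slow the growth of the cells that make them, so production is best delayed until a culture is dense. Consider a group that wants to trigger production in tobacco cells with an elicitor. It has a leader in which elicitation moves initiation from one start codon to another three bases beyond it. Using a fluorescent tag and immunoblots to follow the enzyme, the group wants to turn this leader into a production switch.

The enzyme should begin at the second start, with the first serving as an out-of-frame decoy. A frameshift alone is usually a poor off switch, because ribosomes that scan past the decoy still make enzyme. The key is to strengthen the decoy's context and lengthen the gap together, as either measure alone can leave resting expression. Elicited bypass can persist despite both alterations.

1. Retain the complete leader, because short fragments near the starts may not respond.
2. Place a strong plant Kozak context directly before the first start. It should be adenine-rich, with a purine at position −3.
3. Insert about 15 nucleotides between the starts, such as five histidine codons. The gene's own downstream coding region need not be included.
4. Add one base to shift the frame. Here the gap becomes 3 + 15 + 1 = 19 bases. The total must not be divisible by three.
5. Inspect the junction for new start codons, and for decoy-frame stops before the enzyme begins. Such stops could permit reinitiation.
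6. Test the cassette beside frameshift-only, context-only and spacer-only versions, with and without elicitor. Use in-frame counterparts as positive controls.
7. Measure background by immunoblot or luciferase as well as fluorescence, and verify that protein rises while mRNA does not.
8. If leak persists or induction is poor, change the spacer in steps of three and adjust the context.

Make the final judgment in stable lines. Agroinfiltrated leaves can show resting protein, possibly because Agrobacterium itself triggers immunity, and the host species may also matter.

These rules derive from one leader of unknown mechanism. The effects of spacer length, composition and frame have not been separated, so 15 nucleotides is only a starting value. Leaders governed by upstream open reading frames or downstream hairpins may behave differently, and those elements should be kept wherever evidence shows that they are needed.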